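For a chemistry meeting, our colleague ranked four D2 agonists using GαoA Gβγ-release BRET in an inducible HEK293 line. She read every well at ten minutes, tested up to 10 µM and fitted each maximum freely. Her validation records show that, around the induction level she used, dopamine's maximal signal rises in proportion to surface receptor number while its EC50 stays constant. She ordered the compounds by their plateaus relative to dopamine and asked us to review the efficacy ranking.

Ranking agonists by plateau is the usual approach, and its flaw is that a saturated readout hides differences in efficacy. With abundant D2 receptors coupled to GαoA, even very weak agonists can match dopamine's maximum. One would then predict full-height curves and rank the compounds through Gαi1 activation or arrestin recruitment.

Her validation shows that this cause is absent. If receptors were spare, adding more would lower dopamine's EC50 while barely raising its maximum. In her cells the maximum tracks receptor number and potency holds steady, so even dopamine is not saturating the sensor.

She should therefore present the ranking as planned. Each baseline-subtracted maximum should be divided by dopamine's and shown with its confidence interval, with unresolved differences treated as ties. No upward correction or replacement assay is needed.

The extent of GαoA amplification is not consistent between laboratories, so her conclusion applies to these conditions. If she raises induction or changes the read time, she should recheck dopamine's potency and confirm that aripiprazole gives a partial response.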